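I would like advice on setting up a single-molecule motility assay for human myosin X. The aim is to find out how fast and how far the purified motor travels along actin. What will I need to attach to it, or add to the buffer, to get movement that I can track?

You need no cargo, activating lipid or zipper. Predicting failure from autoinhibition or the micromolar dimerization Kd is misleading, because the freshly diluted full-length motor is processive on actin filaments and fascin bundles.

Produce it in the baculovirus system with calmodulin and an N-terminal monomeric mWasabi tag. Store it around 10 µM, then dilute to 7 nM as you are about to load. Use 0.5 µM calmodulin, 1 mM ATP and 50 mM KCl at pH 7.0, and watch by TIRF at 30 °C. Make that your first experiment.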